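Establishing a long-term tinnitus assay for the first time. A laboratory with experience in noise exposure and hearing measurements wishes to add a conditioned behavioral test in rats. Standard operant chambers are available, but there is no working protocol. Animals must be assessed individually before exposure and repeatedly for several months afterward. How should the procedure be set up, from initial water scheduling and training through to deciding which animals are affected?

I'd use lick suppression, keeping mild, intermittent shock after exposure. Without it, suppression fades and even shams look affected. Tinnitus-like licking can survive limited punishment, though some relearning is possible.

1. Provide water in daily sessions plus supplements, maintaining 90% of free-drinking weight.
2. Shape licking for a week in sound-attenuated chambers.
3. Mix about 200 sound trials (five frequency bands) with 50 unrewarded silent trials, eight seconds each. Reward every third lick during sound.
4. Punish silent licking with the lowest one-second shock that breaks contact (0.25 to 0.75 mA), sparing the first two seconds. Taper to at most half of licks, two shocks per preceding band and ten per session.
5. Set the cutoff at the upper limit of four stable baselines, about one lick per silent trial.
6. Expose (typically one ear, 16 kHz octave band, 116 dB SPL, one hour), including shams and ABRs.
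7. Test most days with settings unchanged, excluding inactive stretches.
8. Call rats affected when silent licking after any one band consistently exceeds the cutoff through weeks five to seven. Keep checking that shams and sound licking stay stable.

Validate first with salicylate or by substituting faint tones for silence.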